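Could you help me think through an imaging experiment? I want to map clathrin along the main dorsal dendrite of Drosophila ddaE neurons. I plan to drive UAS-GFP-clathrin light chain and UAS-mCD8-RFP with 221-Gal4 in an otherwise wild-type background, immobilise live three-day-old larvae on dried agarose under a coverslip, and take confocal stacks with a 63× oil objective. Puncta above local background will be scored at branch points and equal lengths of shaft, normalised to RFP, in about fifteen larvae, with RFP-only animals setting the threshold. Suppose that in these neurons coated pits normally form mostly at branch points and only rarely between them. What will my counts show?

From the neuron's position, little changes during mounting. It remains beneath the epidermis in an intact, unanaesthetised larva, with its usual neighbours and haemolymph. Pressure and restricted air supply could gradually slow endocytosis, but to erase your pattern they would have to dismantle branch-point sites or create many along the shafts. That is unlikely in the few minutes a stack takes, so just image promptly after mounting.

The tagged light chain, meanwhile, joins endogenous heavy chains and follows them into coats. Excess protein adds diffuse fluorescence, which makes the thicker branch points look brighter, but scoring discrete puncta above local background and normalising to RFP largely handles that. Some puncta will be clathrin on endosomes or Golgi membranes. These would have to be abundant in the shafts to hide a strong branch-point preference, and there is no particular reason to expect that.

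Your counts should show clearly more puncta at branch points than in equal lengths of shaft, with occasional shaft puncta and some empty branch points in any snapshot. The design is sound for mapping clathrin, although calling an individual spot an active pit would need time-lapse imaging or an AP-2 marker.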